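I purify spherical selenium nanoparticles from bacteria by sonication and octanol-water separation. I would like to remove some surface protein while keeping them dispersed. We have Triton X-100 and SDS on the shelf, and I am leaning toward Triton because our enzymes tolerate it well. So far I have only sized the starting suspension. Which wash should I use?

Test both, because what is gentle on enzymes may not be gentle on these particles. Triton removes less of their lipid-rich cap than boiling SDS, yet can aggregate them more. SDS is no guarantee either. Diameter may show no significant change or climb as cap is lost, even for one strain, and nobody knows why.

Split three independent batches into untreated, 2% Triton (27°C, 20 minutes) and 10% SDS (100°C, 30 minutes) portions. Wash each twice in water, then answer two separate questions in triplicate.

First, what came off? Pellet and resuspend the particles, keeping the supernatant for separate assay. Measure protein, carbohydrate and lipid per milligram of dry particles. The fraction removed is 1 − treated/untreated.

Second, did they clump? Measure hydrodynamic diameter, polydispersity and zeta potential in water. Inspect several electron microscopy fields too, since light scattering gives unreliable diameters for very broad distributions.

Findings are mixed across labs, so let your own comparison decide which wash, if either, removes enough protein with acceptable aggregation.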